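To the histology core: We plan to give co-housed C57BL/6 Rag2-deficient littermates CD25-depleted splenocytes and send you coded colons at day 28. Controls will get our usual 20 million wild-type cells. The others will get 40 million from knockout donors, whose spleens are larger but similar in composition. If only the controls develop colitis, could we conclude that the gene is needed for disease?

Reply: Differing gut flora would be the usual objection, but co-housing littermates largely answers it. My concern is that your groups match in composition and differ in number. Transferred cells multiply and influence each other, so a restraining population can establish itself from a large inoculum yet fail from a small one.

That happens with these splenocytes. Forty million supply about 6 million conventional CD4 cells, enough to rebuild regulatory T cells with the help of B cells and the Foxp3+ cells that escape CD25 depletion. Even wild-type cells can then leave the colon normal, and you would credit the gene with an effect of dose.

So no: doubling this mixture can prevent colitis, although purified CD4 cells still cause it at high doses. Stain both preparations for CD4, CD25, Foxp3 and CD19, and multiply each fraction by the viable count. Then give both groups about 3 million CD4+CD25− cells, roughly 20 million splenocytes, and keep your day 28 collection.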